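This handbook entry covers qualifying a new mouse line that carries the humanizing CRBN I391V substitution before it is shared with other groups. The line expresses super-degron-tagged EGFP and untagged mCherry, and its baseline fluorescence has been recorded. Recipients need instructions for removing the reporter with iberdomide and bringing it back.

1. Test 6 h treatments spanning about 0.1–10 nM. Ordinary mouse cells deplete and recover well at 10 nM, but humanized cells can be 10–100 times more sensitive.
2. Wash out every dose and compare with washed vehicle at 0, 3, 6 and 24 h. Excess drug can produce an early rebound that fades by 6 h.
3. Recommend the lowest sufficiently depleting dose whose 3 h recovery persists at both later times. If it fades, reduce the concentration, because rewashing is unlikely to fix it.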